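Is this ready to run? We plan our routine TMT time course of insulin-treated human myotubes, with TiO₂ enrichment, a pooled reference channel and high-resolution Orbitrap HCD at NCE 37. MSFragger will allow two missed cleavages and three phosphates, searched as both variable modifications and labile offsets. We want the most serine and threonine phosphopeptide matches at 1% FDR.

One setting hedges on a group staying attached under conditions that usually knock it off. A hedge like that collects little evidence, and its many alternatives probably drive up the qualifying score.

In your plan the hedge is variable phosphate. Most phosphate is lost at NCE 37, so you would forfeit a small number of matches for the sake of it.

Offsets alone do better at this energy, even with multiply phosphorylated peptides. Expect a few percent more matches than hybrid with TMT, well below the roughly 15% for label-free work. Remove variable phosphate and set labile offsets to 0, 79.96633, 159.93266 and 239.89899 on S, T and Y. Enable delta mass localization with a −18.01056 fragment remainder, and place sites afterwards with PTMProphet in lability mode, without the phosphoric acid loss. Then it's ready.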